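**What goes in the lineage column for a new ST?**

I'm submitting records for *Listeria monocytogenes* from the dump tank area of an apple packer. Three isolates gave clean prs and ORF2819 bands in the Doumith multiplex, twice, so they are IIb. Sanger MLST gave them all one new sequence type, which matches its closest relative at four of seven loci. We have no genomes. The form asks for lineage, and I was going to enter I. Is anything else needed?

Yes, place that sequence type (ST) on a tree first. Reading IIb as lineage I assumes that lineages III and IV have been excluded, and the Doumith PCR cannot exclude them. Some lineage III strains carry ORF2819 and give exactly your bands. Repeats and controls won't reveal this, because the marker really is there. Lineage III can also be common in fruit packinghouses, so an unfamiliar ST from one deserves a closer look.

1. Compare the profile with known ones. An ST that shares six alleles with a member of an established clonal complex joins that complex and normally takes its lineage, and an established ST of known lineage needs no tree. Yours differs from everything at two or more loci, making it a singleton that needs placement.
2. For now, enter "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."
3. Download MLST sequences for references from lineages I, II, III and IV. Include all four, since your isolates cannot cluster with a lineage you left out.
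4. Concatenate the seven loci in the same order for every strain, align them, and build a neighbor-joining tree with bootstrap support. Core-genome MLST allele differences are preferable when you have genomes, but this is a standard alternative.
5. Assign the lineage whose references your ST clearly groups with. If support is weak or individual loci point to different lineages, sequence the genome.
6. Compare the answer with the serogroup. If they conflict, follow the tree and record the IIb pattern separately, without inferring a serotype from it.

You may well end up entering I. IIb usually does mean lineage I, and novelty alone doesn't prove III. The evidence for this mismatch is too limited to give a general error rate, but you already have the sequences to check your own isolates.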